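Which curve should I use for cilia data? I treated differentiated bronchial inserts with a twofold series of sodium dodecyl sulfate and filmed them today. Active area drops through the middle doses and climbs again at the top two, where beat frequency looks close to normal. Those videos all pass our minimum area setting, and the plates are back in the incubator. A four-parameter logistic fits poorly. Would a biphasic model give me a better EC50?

First find out whether those inserts are alive. Both readouts derive from pixel flicker and can rebound in mostly dead tissue, so passing your area setting does not validate frequency.

Run resazurin on the filmed inserts now. Where viability is below 50% of matched vehicle after blank subtraction, and barrier collapse, high lactate dehydrogenase release or histological cell loss corroborates it, report cytotoxicity and omit the insert from both fits. That threshold is provisional, so check it against histology. Then refit the survivors. A biphasic model could present tissue death as ciliary recovery.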